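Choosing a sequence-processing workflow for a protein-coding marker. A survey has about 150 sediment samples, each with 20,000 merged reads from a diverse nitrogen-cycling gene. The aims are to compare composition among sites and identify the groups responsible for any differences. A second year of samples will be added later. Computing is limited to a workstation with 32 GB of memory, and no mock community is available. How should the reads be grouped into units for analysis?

I would denoise into amplicon sequence variants (ASVs), which can be matched directly to next year's data. Three million reads should fit comfortably in 32 GB.

Use DADA2 on the original read pairs, learning errors separately for each run. If you only have merged reads, filter at one expected error and use UNOISE in VSEARCH. Remove primers, chimeras, off-target sequences and variants with stops or frameshifts, and keep the settings identical next year.

If the table is very sparse, cluster the ASVs at 97% nucleotide identity, checking that conclusions hold at 90 and 95%, and recluster once both years are in. I would use mothur's OptiClust, since greedy clustering of a diverse gene can absorb distinct sequences into large OTUs and may blur site differences. To identify the groups behind site differences, sum ASVs into clades on a reference protein tree.

Without a mock, resequence a few extracts in both years to reveal run effects.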